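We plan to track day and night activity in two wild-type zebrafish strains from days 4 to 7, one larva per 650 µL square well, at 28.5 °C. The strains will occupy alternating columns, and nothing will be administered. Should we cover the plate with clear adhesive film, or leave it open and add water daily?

Ask what happens between additions. Any small reservoir left to evaporate grows saltier, and refilling reverses hours of change in a moment. In your open wells, a 20% water loss would raise the salts by 25% before each refill. This probably helps explain why refilled larvae reportedly show weaker, shorter-lived activity, although nobody has established the cause. A difference between your strains could fade along with their swimming.

Use the film. Oxygen is the natural objection, but experience at these ages and volumes shows no evident harm. Fill to rim level on the evening of day 4, dry the rims, and press optical qPCR film around every well. Set detection thresholds through it, and leave it on throughout. Some wells will trap bubbles that upset tracking, so load extra larvae of both strains, note those wells, and exclude them, along with any that have bubbles or leaks at the end.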